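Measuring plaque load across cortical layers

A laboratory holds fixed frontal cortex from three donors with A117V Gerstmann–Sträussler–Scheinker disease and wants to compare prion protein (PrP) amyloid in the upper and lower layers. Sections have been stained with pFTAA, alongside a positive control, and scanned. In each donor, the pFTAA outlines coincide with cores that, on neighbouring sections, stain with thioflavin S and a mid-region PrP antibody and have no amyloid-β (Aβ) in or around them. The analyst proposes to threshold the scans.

Thresholding is appropriate here. Oligothiophene area becomes misleading when the dye fails to label the cores or labels something beside them. This can happen in F198S cerebellum, even without tau, where pFTAA and HS-84 may leave thioflavin-positive cores dark and illuminate a border of probable Aβ. In the present material, the pFTAA outlines match independently identified PrP cores in every donor, with no associated Aβ. The fluorescence therefore represents the intended target, and the analysis can proceed in the ordinary way.

1. Outline the upper and lower cortical layers from anatomical landmarks, using the same rules for each donor. Remove folds, tears and large vessels from the sampled area.
2. Analyse the whole outlined region, or select fields on a regular grid with a random start. Choosing fields for their conspicuous plaques would inflate the result.
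3. Use unsaturated images acquired with the same exposure settings, and subtract background consistently.
4. Set a threshold that separates plaques from plaque-free tissue, and apply the same rule throughout. Inspect the masks and remove routine artefacts, such as dust and lipofuscin.
5. Sum the core area and the sampled tissue area for each layer group in each donor.
6. Calculate amyloid load as 100 × core area / sampled tissue area.
7. Compare the upper and lower layers within each donor, and show all three pairs of values. Fields from one brain are repeated samples of that individual, so the donor is the unit of replication.

If total PrP-immunopositive area is also of interest, present it as a separate measurement, because it includes diffuse deposits that are not amyloid. The methods section should name the variant, region and tissue preparation, and mention the agreement with the neighbouring sections. No change of dye or further staining is needed for this comparison.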